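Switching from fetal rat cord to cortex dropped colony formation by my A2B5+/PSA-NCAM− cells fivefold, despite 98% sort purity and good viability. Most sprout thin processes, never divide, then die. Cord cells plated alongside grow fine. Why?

Most of your cortical cells are probably postmitotic neurons. Cortex starts making glia later than cord, and its young neurons can be A2B5 positive and PSA-NCAM negative, so 98% purity only confirms the markers and tighter gates won't help. Stain for Tuj1, Ki67 and nestin a few hours after plating, with cord alongside.

- If most are Tuj1 positive and Ki67 negative, plate about five times more cells. Alternatively, first grow them for a week on fibronectin/laminin in serum-free medium with 10 ng/ml FGF2, passaging twice. The neurons attach and survive poorly, provided you omit PDGF-AA. Using postnatal cortex or sorting for PDGFR alpha or NG2 is an option if later oligodendrocyte progenitors would do.
- If they're Tuj1 negative and nestin positive, suspect the culture conditions. Try FGF2 plus PDGF-AA at 10 to 20 ng/ml each, with half conditioned medium.

Recalculate colonies per Tuj1-negative cell plated, as much of the gap may disappear.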